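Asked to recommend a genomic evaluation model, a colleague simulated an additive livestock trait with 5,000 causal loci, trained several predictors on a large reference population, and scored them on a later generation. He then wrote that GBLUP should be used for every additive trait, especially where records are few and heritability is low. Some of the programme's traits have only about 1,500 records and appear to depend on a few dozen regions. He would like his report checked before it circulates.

His design holds fixed the factor that largely decides the ranking, which is QTL number. GBLUP gives all markers one prior variance, so its accuracy barely responds to that number. A random forest can concentrate on large effects when QTL are few, but loses accuracy as they multiply. At about 50 QTL, a tuned forest can modestly beat GBLUP on a purely additive trait. A reference of 1,000–2,000 animals and a heritability of 0.1 favour the forest, so his advice is weakest where he states it most firmly.

He should redo the work as follows.

1. Cross 50, 100 and 5,000 QTL with small and large references and heritabilities of 0.1 and 0.5. Nest the smaller QTL and animal sets within the larger ones.
2. Judge which scenarios resemble the real traits from the variance explained by their top regions. Averages per locus mislead, because contributions of 2p(1−p)a², for allele frequency p and effect a, are very uneven.
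3. Tune on a separate replicate. Then fit every model to the same 20 or so replicates and predict a later generation.
4. Correlate predictions with true breeding values. For each scenario, report the mean paired difference from GBLUP and its standard error, which is the standard deviation of the differences divided by the square root of the replicate count.
5. Regress true on predicted values. Expect a slope near one for GBLUP and above one for forests, whose predictions are compressed.
6. Investigate surprises before discarding them. A forest may score better in candidates than in training animals because it fits training noise. Retraining on true breeding values should reverse that.

The thresholds come from one simulation design and may shift with linkage disequilibrium, marker panel and effect distribution. Bayesian variable selection also exploits sparsity, so he should include it before calling any model best.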